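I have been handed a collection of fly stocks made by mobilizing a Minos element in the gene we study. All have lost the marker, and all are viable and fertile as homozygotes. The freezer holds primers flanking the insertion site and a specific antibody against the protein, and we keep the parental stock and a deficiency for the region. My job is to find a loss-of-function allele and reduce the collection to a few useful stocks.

My first thought is to keep only the lines with shortened PCR products. But that reports on one small interval. An element can leave completely, with every exon intact, and the line can still lack detectable protein, perhaps through a tiny intronic change kilobases away. I would throw that line out or, worse, make it my control.

So I will stain every line before discarding any. First I need to see the signal vanish in homozygous deficiency embryos. Then I will process homozygotes beside positive and null controls, subtract background from unsaturated images, and calculate (S_line − S_null)/(S_control − S_null), where S is the corrected intensity. Anything reproducibly below the spread of control animals stays, whatever its band looks like.

Those candidates go over the deficiency, with heterozygotes for comparison. If they fail to complement, I will try cDNA rescue and sequence the entire locus, introns included, against the parental chromosome and a normally staining precise excision.

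Only one characterized allele underlies this worry, so I cannot predict how many I will find. Staining will tell me.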